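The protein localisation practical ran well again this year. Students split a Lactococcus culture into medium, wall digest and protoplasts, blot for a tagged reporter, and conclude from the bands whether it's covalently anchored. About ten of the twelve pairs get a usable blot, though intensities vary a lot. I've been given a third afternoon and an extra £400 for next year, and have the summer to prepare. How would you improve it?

I'd use the extra afternoon to test covalent anchoring properly, since a band in the wall digest only shows location. Digestion can also free tightly bound or trapped protein.

- Over the summer, build a reporter lacking its LPXTG motif, and give pairs both strains as coded unknowns.
- Have students boil cells in SDS, wash thoroughly, then digest with mutanolysin. Covalently anchored reporter survives the boiling and is released by digestion. If the mutant shifts into the medium or SDS extract, they can conclude motif-dependent anchoring. Showing the bond itself takes chemical analysis.
- Add a Ponceau stain to reveal protoplast lysis, and have them compare fractions within each blot, loading equal culture equivalents so that variable intensity matters less.

Spend the money on cloning, enzyme and extra blotting supplies. Ten usable blots out of twelve is good, so keep the core protocol, and freeze fractions from your summer trial as spares.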